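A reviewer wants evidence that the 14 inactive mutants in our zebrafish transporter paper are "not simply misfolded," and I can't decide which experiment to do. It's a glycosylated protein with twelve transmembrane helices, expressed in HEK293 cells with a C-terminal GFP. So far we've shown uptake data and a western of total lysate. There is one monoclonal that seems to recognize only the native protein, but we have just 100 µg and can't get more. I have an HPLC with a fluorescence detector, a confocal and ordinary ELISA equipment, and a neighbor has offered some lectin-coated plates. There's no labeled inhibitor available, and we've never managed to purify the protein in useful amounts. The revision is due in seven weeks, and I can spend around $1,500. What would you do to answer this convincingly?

I would use fluorescence-detection size-exclusion chromatography (FSEC), backed by evidence that the mutants reach the cell surface. It uses your GFP and HPLC, works on crude lysate, and is a well-accepted test of transporter folding.

1. In weeks one and two, establish conditions with wild type. Solubilize one well of a six-well plate in about 200 µL of buffered saline with 1% dodecyl maltoside (DDM), 0.1 to 0.2% cholesteryl hemisuccinate and protease inhibitors for an hour at 4°C. Clarify, ideally at 100,000 g for 30 minutes, and inject onto a Superose 6 Increase or similar column in 0.03 to 0.05% DDM, exciting at 488 nm and reading near 510 nm. If the peak is poor, try LMNG. Borrow the column if possible, since a new one could exceed your budget.

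2. In weeks three and four, run all 14 from three independent transfections, alongside wild type, free GFP and a deliberately misfolded mutant, such as one with a charge in a buried helix. Look for a symmetric peak at the wild-type position, and report its share of total fluorescence.

3. In parallel, image the mutants with a plasma membrane marker and blot lysates after Endo H and PNGase F digestion. If wild type acquires Endo H resistance, the same pattern in a mutant shows that it passed ER quality control.

4. In week five, heat wild-type lysate for ten minutes at temperatures from 30 to 70°C, spin, and find where half the peak disappears. Test each mutant at that temperature to reveal subtler destabilization. That leaves two weeks for repeats and writing.

Keep the monoclonal as your fallback if detergent extraction fails. At 1 µg/mL and 50 µL per well, you have enough for about 2,000 wells of cell ELISA, but you would first need to demonstrate its conformational specificity. I would skip the lectin plates. A mutant can bind antibody normally in a lectin-captured lysate yet poorly in cells, perhaps because detergent changes epitope exposure or the lectin enriches the folded fraction, so you would still have to confirm every pass on cells.

If a few mutants fail, report them as folding or trafficking defects and restrict your mechanistic claims to the rest.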